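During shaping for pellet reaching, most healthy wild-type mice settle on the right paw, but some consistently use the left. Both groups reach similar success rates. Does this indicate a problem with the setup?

No, that's normal. Mice have individual paw preferences, and consistent use of either paw with similar success suggests your setup is working. A right-paw majority can easily arise by chance in a small cohort.

Keep pellets centered during shaping, and call a paw preferred once it accounts for at least 70% of about 20 reaches. For training, offset the pellet to the side opposite that paw, at the same distance for everyone, since mice reach diagonally through the slit.

Keep the left-pawed animals and record each preference, so that any injections, recordings or histology target the hemisphere opposite the trained paw.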